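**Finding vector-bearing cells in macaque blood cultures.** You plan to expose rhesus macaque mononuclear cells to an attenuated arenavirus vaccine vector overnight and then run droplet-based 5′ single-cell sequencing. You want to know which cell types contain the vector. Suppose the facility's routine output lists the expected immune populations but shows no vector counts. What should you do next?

The usual reaction is to blame the untailed viral RNA and redesign the primers. First add the four viral genes and transgene to the macaque reference and realign, since unlisted genes go uncounted. Standard oligo-dT 5′ chemistry detects such RNA in cultured human monocytes, so your libraries may be usable. For macaque cells, check positive fractions against viral-protein flow cytometry, and assess background using mocks and exposed samples' empty droplets. RNA alone does not prove productive infection. Keep the kit, and try custom primers only if signal remains poor after deeper sequencing despite evidence of infection.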